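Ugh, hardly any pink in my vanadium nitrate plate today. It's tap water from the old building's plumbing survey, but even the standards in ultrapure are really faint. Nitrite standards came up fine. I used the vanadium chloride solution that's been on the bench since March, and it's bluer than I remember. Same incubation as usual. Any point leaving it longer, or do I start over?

Start over with fresh vanadium. Vanadium(III) oxidises in air to blue vanadium(IV), which won't do the reduction, and your good nitrite standards show the Griess chemistry works. Extra time won't give you a trustworthy plate.

1. Dissolve about 400 mg of vanadium(III) chloride in 50 mL of 1 M hydrochloric acid, or follow your usual recipe. Weigh it quickly in a hood, since it reacts with moist air, and filter if cloudy.
2. Before using more sample, test a blank and equimolar nitrate and nitrite standards. Nitrate should approach the nitrite colour after your usual incubation, commonly 30 to 60 minutes at 37 °C.
3. If it matches your normal response, set up a new plate with fresh standards and read at 540 nm. Include wells without vanadium so you can subtract nitrite, which can form in stagnant plumbing. Add nitrate-spiked samples too, since copper from pipes can suppress this assay's colour above roughly 2 µM (0.13 mg/L). If recovery is low, dilute until the spikes recover or use ion chromatography.

If the nitrate standards are still faint, check the incubator and try a fresh nitrate standard, then an unopened bottle of the solid, which also degrades. Samples keep for about 48 hours refrigerated, so freeze aliquots if you need to order more, or send them for ion chromatography.

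Freeze the spare reagent in full, tightly capped, single-use tubes in the dark, where it should last for months.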